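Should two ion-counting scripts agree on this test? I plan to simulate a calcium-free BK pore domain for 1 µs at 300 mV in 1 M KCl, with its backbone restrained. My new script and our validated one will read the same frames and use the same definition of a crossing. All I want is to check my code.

Your setup immobilises a structure whose motion controls the quantity being counted, and that can change the count greatly. Calcium-free BK needs its inner helices to move together before the cavity dries, so restraints keep it conducting and can mislead anyone asking whether it's closed.

For that to hurt you, though, your conclusion would have to depend on the current being realistic. Both scripts read the same frames, and a crossing made possible by restraints is still a crossing that each must find.

Expect identical counts, and run it as planned. Compare the net number of crossings, N, and the current, I = Ne/t, and treat any mismatch as a coding problem.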